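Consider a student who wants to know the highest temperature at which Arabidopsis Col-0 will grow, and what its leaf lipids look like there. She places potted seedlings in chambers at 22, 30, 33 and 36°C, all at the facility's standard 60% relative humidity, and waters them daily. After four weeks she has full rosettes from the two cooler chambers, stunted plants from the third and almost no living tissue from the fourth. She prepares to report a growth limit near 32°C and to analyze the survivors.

Data like these arise when heating a chamber also increases the drying power of its air. That power is expressed as the vapor pressure deficit, in kPa:

VPD = 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100),

where T is in °C and RH is percent relative humidity. Her series runs from 1.1 to 2.4 kPa, so the hottest seedlings probably lost water faster than their roots could deliver it, even from wet soil. In humid air, Arabidopsis can grow vegetatively at about 36°C. Her limit may be some 4°C too low, and she should repeat the work as follows.

1. Hold every chamber above 32°C at 80% humidity or more for the whole exposure. Verify this with a logger at plant height while the chamber is hot. If necessary, add a humidifier or vented covers and recheck the temperature.
2. Give the controls a similar VPD. At 36°C and 80% it is 1.2 kPa, close to that of her 22°C chamber.
3. Establish seedlings for seven days at 17°C before transfer. Continuous light at 120–150 µmol m⁻² s⁻¹ is suitable.
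4. Confirm that new leaves keep appearing. If they stop, compare humidities at that temperature before declaring a limit.
5. Harvest expanded rosette leaves after 25–30 days, since early samples understate acclimation.
6. Measure fatty acid methyl esters by gas chromatography and calculate the double bond index, Σ(mol% × number of double bonds)/100. Expect roughly 1.5 at 36°C, against well over 2 in cool conditions.

Plants wanted for seed must stay below about 34°C, and even 29°C costs about half the yield.

The 80% threshold rests on limited experience, and water stress is an inferred explanation. She should pilot the setting in her own chambers and state the humidity beside any limit she reports.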